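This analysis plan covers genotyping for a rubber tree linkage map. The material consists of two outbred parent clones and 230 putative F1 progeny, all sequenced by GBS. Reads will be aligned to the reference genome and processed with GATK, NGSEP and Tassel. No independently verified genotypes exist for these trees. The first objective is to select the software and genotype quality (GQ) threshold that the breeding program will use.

Each caller will be assessed on its entire output. Restricting assessment to common segregating markers would conceal heterozygote overcalling, which chiefly generates spurious SNPs at monomorphic positions and can survive stringent GQ filtering.

We will exclude unrelated and low-coverage trees, repetitive regions and sites fixed for the alternative allele. At each GQ threshold, sites must reach an 80% call rate. For n called trees, Ho will equal heterozygotes/n and MAF will equal minor allele copies/(2n).

Sites with Ho <0.2 will be deemed monomorphic, and all calls bearing the minor allele will be scored as errors. Sites with Ho of 0.2–0.8 will be deemed mappable. Their errors will be minor homozygotes and inconsistent parents where MAF ≤0.37, and homozygous parents elsewhere. At Ho >0.8, errors will be homozygous progeny and heterozygous parents, plotted against that class's calls.

Selection will rest on separate curves of monomorphic and mappable errors, read at equal numbers of mappable calls. False heterozygotes in progeny at mappable sites will remain undetected by these counts.

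Mapping will use sites with Ho of 0.4–0.6 and consistent parents. We will confirm that MAF peaks near 0.25 and 0.5 and that linkage groups correspond to chromosomes.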